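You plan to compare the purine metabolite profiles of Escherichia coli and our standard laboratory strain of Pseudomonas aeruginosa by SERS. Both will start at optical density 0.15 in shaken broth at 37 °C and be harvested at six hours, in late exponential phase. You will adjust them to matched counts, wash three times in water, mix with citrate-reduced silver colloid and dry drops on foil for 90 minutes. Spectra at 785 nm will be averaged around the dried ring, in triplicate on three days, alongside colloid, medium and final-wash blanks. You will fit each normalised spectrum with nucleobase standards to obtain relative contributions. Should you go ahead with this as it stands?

We are treating each spectrum as a sum of nucleobases, so we need to ask what else could reach the silver in amounts that matter. We expect cells starved in water to release purines at roughly micromolar levels. If each wash dilutes the leftover broth about thirtyfold, three give nearly 30,000-fold, which makes medium carryover minor, and our blanks cover both that and citrate. Ring heterogeneity is handled by averaging and replication. The bases also differ in affinity for silver, but that is acceptable while we report spectral contributions and don't call them concentrations.

Next we consider what differs between the organisms. Six hours from an optical density of 0.15 gives a dense culture, in which common laboratory strains of P. aeruginosa have switched on quorum sensing and begun making pyocyanin. If we guess 10 µM in the broth, washing leaves less than a nanomolar. However, we then put live, already induced cells in a drop that takes up to 90 minutes to dry. If they made that 10 µM in about two hours, even 1% of the rate at a similar cell density would supply tens of nanomolar, before counting pigment retained in the cells. The final-wash blank would miss most of this.

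That is less than the purines, but pyocyanin adsorbs well to silver and has a broad red absorption that gives it extra enhancement at 785 nm, so it could rival or dominate their signal. Its bands overlap the nucleobase ring modes. Normalisation would then shrink the true purine bands, and our fit would assign pigment intensity to whichever bases matched best, in only one species and reproducibly on all three days.

The production rate after washing is a guess, but the risk of a false species difference is too large for us to go ahead unchanged. We should first run one P. aeruginosa preparation beside a pyocyanin standard on the same colloid, and include that standard in the fit. If pigment swamps the purine bands, we should make the comparison with a phenazine-deficient mutant.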